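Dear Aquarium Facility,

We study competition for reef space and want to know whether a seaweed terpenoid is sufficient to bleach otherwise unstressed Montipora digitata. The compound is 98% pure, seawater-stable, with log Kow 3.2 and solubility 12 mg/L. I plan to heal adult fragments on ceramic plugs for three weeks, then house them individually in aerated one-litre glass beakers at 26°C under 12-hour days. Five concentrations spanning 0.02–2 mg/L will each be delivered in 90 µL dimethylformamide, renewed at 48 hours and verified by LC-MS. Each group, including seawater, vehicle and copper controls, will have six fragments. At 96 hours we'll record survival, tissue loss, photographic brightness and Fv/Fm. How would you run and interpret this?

The words that set our standard are "otherwise unstressed", so we need to account for everything else in the beaker. Three weeks of healing should deal with cutting injury, 26°C is comfortable, and the seawater group will reveal gross harm from confinement. The terpenoid could be lost to surfaces or aeration, but LC-MS will track exposure. Tissue loss can masquerade as bleaching, but we score it separately.

That leaves the carrier. Ninety microlitres per litre is just under the customary solvent ceiling, yet it amounts to roughly 85 mg/L of dimethylformamide, about forty times our highest terpenoid concentration. That ceiling does not guarantee that a coral and its symbionts are unaffected. If the solvent taxes antioxidant defences, vehicle fragments could keep their colour and Fv/Fm while having less reserve. Adding terpenoid could then tip them into bleaching. We would see clean negative controls, a working copper control and a convincing dose response, and still be wrong about sufficiency, because no fragment ever received the terpenoid alone.

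I cannot say that this interaction is probable, but it is credible and bears directly on our claim. We also appear not to need the solvent. Our top concentration is one sixth of the stated solubility, leaving room for somewhat lower solubility in seawater, and the compound is stable enough for prolonged stirring.

I would make one change and dose without dimethylformamide. We can stir the compound into seawater in glass to make the top concentration, confirm the dissolved level with the planned LC-MS, and dilute from there, which makes the vehicle group unnecessary. Dose-dependent paling of intact, living tissue would then support sufficiency at those concentrations within 96 hours, whereas reduced Fv/Fm alone would indicate photosynthetic stress. I am fairly confident that this is workable and removes the main risk of overclaiming.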